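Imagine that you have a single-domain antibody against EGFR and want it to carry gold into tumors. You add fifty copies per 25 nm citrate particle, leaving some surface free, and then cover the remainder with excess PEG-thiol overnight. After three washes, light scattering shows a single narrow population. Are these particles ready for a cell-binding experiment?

They may carry no detectable antibody. Going first and leaving space offers little protection, because thiols probably evict adsorbed protein. Tether it through sulfur, and you should retain about half.

Use twenty equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, reacting overnight in HEPES-buffered saline, pH 8.6. Give the modified protein two hours on bare gold, then backfill overnight, keeping everything at 4 °C, and wash. Experience varies among groups, so test this yourself. Strip tethered and untethered batches with DTT and hot SDS, and compare them on a gel against matching standards.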